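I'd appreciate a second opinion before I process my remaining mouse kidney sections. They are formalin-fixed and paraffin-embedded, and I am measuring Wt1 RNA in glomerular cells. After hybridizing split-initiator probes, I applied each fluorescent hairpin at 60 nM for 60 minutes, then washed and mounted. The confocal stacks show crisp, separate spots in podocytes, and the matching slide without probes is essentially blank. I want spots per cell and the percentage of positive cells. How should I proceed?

Carry on with the conditions you have. Hairpin concentration becomes a concern when paraffin sections are amplified overnight to outshine their autofluorescence. Over that many hours, 60 nM can generate signal unrelated to the target, and dropping to about 6 nM is a reasonable thing to test.

Your reaction lasted an hour, within the conventional 45 to 90 minutes for digital hybridization chain reaction. It already gives visible spots, and your blank control confirms that there is no appreciable hairpin background to remove. Using a tenth as much for that hour would risk losing real spots.

Keep the timing and microscope settings identical between batches, and include a slide without probes in each. Mask autofluorescent objects, especially red blood cells, with an unused channel. Then grow the nuclear outlines slightly and tally the spots inside them. Choose a positive cutoff above the background counts, and make sure the selected cells sit where podocytes should. Summarize the counts and percentages for each mouse. Should spots merge in any later sample, report integrated intensity for those cells.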